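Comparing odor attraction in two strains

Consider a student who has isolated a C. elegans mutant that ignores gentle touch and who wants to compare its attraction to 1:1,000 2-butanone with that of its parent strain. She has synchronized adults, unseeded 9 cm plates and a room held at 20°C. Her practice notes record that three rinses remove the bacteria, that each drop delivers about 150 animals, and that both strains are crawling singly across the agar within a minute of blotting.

The conventional assay presents the odor as soon as the worms are plated, and its weakness is that it assumes all strains set off together. That assumption fails with mec-4 mutants, which clump for about 15 minutes after washing and so miss the freshest part of the gradient. In that case, all strains should be left to disperse before the odorant is applied, with azide added 5 minutes after the odorant.

The student's mutant is also insensitive to touch, but what matters is its behavior after washing. Her notes show that both strains are moving individually within a minute. There is no unequal delay to remove, and she should use the conventional procedure.

1. Mark an origin at the center of each plate and two spots on opposite sides, equally far from it. Draw equal scoring areas around the spots.
2. Rinse both strains three times, keeping their time in buffer the same so that they are equally hungry.
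3. Put 1 µL of 1 M sodium azide on each spot to hold the animals that arrive.
4. Place the worms at the origin. Add 1 µL of diluted butanone to one spot and 1 µL of solvent to the other, blot the worms, and close the lid.
5. Leave all plates undisturbed for one hour at 20°C.
6. Count the worms in each scoring area and on the whole plate. Calculate the index as (number at odor − number at control) / total number, and note the fraction that reached either spot, since slow crawling alone can lower this index.
7. Repeat on several days with both strains side by side, including solvent-only plates, which should score near zero.

She can then compare the strains, treating each plate as a replicate. Provided that both move well, a reproducible difference can be read as a difference in their attraction to butanone.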